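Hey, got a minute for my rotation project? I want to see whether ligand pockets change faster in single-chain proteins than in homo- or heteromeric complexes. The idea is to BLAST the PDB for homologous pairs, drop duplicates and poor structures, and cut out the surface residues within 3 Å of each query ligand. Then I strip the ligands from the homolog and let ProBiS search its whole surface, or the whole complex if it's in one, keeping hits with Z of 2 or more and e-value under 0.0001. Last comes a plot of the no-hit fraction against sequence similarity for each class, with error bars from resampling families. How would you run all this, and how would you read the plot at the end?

The thing I notice is that complexes give ProBiS more surface to search, so chance matches could make their pockets look better conserved. For that to matter, though, unrelated patches would have to pass your filters fairly often. Your cutoffs are strict enough that a few times more surface should add few false hits, and extra copies of a homomer's subunit mostly repeat the same patches. You also need the whole complex to find pockets that span chains, so I'd keep the design.

Use biological assemblies, assign each query its class, and record identity and alignment coverage for every pair. Extract the pockets, search the stripped homologs with the same settings throughout, and score each pocket and homolog pair once as hit or no hit. Then bin by identity and calculate the no-hit fraction for each class. For 95% intervals, resample whole families about a thousand times, calculating the differences between classes in each resample too.

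Expect few misses at high identity and more as sequences diverge. Compare the classes within the same bins, giving little weight to bins with only a handful of families. If the single-chain curve sits higher and the interval on the difference excludes zero, those pockets change more for a given amount of sequence divergence, which is what "faster" means here. If the curves coincide with tight intervals, pocket turnover is similar across classes.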